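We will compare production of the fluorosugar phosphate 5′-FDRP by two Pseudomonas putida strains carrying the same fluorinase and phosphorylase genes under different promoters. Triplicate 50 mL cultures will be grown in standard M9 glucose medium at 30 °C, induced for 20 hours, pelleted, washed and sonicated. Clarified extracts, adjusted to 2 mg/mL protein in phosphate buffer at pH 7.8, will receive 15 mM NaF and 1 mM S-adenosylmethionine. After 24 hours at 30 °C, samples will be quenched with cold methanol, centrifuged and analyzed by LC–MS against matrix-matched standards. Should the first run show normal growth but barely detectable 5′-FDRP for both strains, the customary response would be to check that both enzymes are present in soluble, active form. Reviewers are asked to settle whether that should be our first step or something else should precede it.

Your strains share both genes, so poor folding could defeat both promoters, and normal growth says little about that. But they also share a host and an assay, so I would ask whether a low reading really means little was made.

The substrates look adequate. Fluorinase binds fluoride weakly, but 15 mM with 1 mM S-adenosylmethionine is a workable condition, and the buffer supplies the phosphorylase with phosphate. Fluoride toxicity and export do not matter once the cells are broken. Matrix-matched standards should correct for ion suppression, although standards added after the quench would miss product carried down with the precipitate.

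That makes it worth tracing everything you throw away and asking whether it could hold product. The spent medium, the wash and the cell debris are all discarded before fluoride is added, so no 5′-FDRP exists yet to leave with them. It can form only in the tube of extract that you later quench and sample. The methanol precipitate is the one fraction discarded after that. Some product might go down with it, or be consumed by host enzymes beforehand, but nothing you describe suggests that either loss would be nearly complete.

By contrast, nothing in the run shows that the enzymes work. Adjusting to 2 mg/mL fixes total protein, however little of it is fluorinase, and clarification removes any enzyme that has aggregated. Fluorinase is slow, so a small soluble amount could easily explain a faint signal in both strains.

I would therefore take the customary step first. Run the soluble and insoluble fractions on a gel, assay the fluorinase by formation of 5′-fluoro-5′-deoxyadenosine, and assay the phosphorylase by supplying that intermediate and following its conversion to 5′-FDRP. If the intermediate disappears without product appearing, that would be the time to test recovery. Nothing needs to precede the enzyme check.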